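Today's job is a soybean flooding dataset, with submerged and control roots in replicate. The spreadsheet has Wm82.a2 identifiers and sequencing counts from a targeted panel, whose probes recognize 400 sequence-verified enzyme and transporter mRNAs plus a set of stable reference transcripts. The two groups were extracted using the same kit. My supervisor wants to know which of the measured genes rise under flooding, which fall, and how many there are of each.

I should run the ordinary panel analysis: normalize to the reference transcripts, test flooded against control, adjust for multiple testing and count each direction. The Wm82.a2 identifiers did make me pause. When reads are counted across that whole annotation, its dozens of ribosomal DNA models can turn uneven rRNA carryover into a block of apparently regulated genes. But every row here is a verified mRNA target, so none of those models can enter my list. I have nothing to separate out, and I'll report the totals as they come.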